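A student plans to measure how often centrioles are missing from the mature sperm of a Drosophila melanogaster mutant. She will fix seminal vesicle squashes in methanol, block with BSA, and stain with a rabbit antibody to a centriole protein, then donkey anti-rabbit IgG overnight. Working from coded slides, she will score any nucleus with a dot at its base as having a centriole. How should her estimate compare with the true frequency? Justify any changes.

Model answer: The assay treats fluorescence at the expected place as proof that a structure exists. Fluorescence, however, shows only where the labeled reagent has settled. Wherever that reagent can bind nearby on its own, absence can be scored as presence.

Mature sperm of this species have such a site. For unknown reasons, most donkey and goat IgG secondaries label the nuclear base without a primary. Whether this binding survives loss of the centriole is also unknown. If it does, defective sperm will be counted as normal, and she will underestimate the defect or miss it entirely.

She should score centrioles without whole mammalian IgG, for example by crossing in Poc1B-GFP, which marks the mature centriole. If she must use the rabbit primary, she should detect it with a VHH nanobody or chicken IgY secondary, and include matched nonimmune rabbit IgG. Few of these alternatives have been tested, so hers must be run alone under identical incubation and imaging settings and leave the nuclear base blank. That control belongs on mature sperm, because earlier stages can look clean even with an unsuitable secondary.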